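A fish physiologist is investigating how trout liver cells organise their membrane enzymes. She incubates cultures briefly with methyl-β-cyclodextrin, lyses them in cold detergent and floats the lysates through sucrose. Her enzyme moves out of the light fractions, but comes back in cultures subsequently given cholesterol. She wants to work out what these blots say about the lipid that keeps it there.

A quick verdict of cholesterol dependence would credit a lipid that may never have fallen. The necessary controls follow from how the bands arise.

A protein floats when it stays attached to enough detergent-resistant lipid. Its buoyant share is B = signal in buoyant fractions / signal in all fractions. B depends on lipid packing, to which cholesterol, phosphatidylcholine and sphingolipids all contribute.

Cyclodextrin can extract each of these. A mild dose can lower B along with the phosphatidylcholine and sphingolipid shares while bulk cholesterol appears steady. Extra cholesterol might then restore packing and raise B. Different losses can therefore produce identical blots, and assaying one lipid leaves the others unknown.

Each class consequently needs its own measurement. A share of total lipid is insufficient, because removing one class inflates the rest. Define L as the amount of a lipid per milligram of membrane protein, giving fractional loss = 1 − L(treated)/L(vehicle).

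This leads to five steps.

1. Grow vehicle, treated, add-back and time-matched recovery cultures beside those for gradients, on at least three independent occasions.
2. Wash and disrupt the cells without detergent, clear the nuclei and spin at 100,000 × g for an hour. Assay protein and cholesterol, and blot total enzyme and flotillin to detect outright loss.
3. Extract with chloroform and methanol, quantify phosphatidylcholine and sphingolipids in every condition by mass spectrometry, and compute the losses.
4. Determine B for the enzyme and flotillin at the same dose, even if cholesterol has not moved.
5. Credit cholesterol if it alone falls and add-back normalises both it and B. Otherwise, claim only cyclodextrin sensitivity reversed by cholesterol loading. Overshoot or persistently low other lipids could indicate compensation. Confirm cholesterol's role by reducing its synthesis.

Evidence for this pattern is thin and varies among laboratories, so she must check it in trout cells. Bulk values can also conceal a loss confined to the plasma membrane.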